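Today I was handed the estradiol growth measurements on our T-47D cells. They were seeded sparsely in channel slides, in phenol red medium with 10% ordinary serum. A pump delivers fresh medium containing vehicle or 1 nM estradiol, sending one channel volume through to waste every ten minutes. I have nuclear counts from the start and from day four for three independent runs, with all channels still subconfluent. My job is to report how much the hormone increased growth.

Before calculating, I should ask whether the culture conditions could have hidden a response. That happens when breast cancer cells sit in the same medium for days and their secreted factors build up, which calls for complete daily replacement. Here, though, the medium passes through once and goes to waste within minutes. Nothing has days to accumulate, so manual changes would add nothing.

I will analyze the counts as they stand. For each run, I will divide the fold increase with estradiol by the fold increase with vehicle, then report the mean ratio and its uncertainty.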